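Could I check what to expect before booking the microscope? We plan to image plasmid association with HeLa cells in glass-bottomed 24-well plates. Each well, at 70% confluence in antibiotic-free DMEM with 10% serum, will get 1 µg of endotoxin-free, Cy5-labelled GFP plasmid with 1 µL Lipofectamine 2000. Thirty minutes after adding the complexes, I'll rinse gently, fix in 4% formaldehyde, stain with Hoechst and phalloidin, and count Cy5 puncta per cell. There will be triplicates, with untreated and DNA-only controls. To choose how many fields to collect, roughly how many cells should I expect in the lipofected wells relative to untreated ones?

Your cell count could fall if the complexes killed cells, slowed their division or loosened them enough to wash away, so it comes down to how much of that can happen in thirty minutes. Lipofectamine 2000 can certainly thin a HeLa culture by the next day, but that loss develops over hours as complexes are internalised and stress responses build. At your fixation time, they will mostly be settling, binding and beginning to enter. GFP expression will be negligible, and even a complete division arrest would change numbers by only a percent or two.

Immediate membrane damage would be more plausible with a large excess of cationic lipid. One microlitre per well is modest, though, and your cells are at a healthy density in serum, without antibiotics and with endotoxin-free DNA. The ratio of one microlitre to one microgram is on the lean side for lipid, which may affect how many puncta you see but gives no reason to expect fewer cells.

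Glass holds cells somewhat less firmly than culture plastic, and rinsing may remove a few rounded mitotic cells. Spread HeLa cells generally tolerate a gentle rinse, however, and the untreated wells get the same handling. Any such loss should therefore be small and shared, with ordinary seeding variation likely to exceed any treatment effect.

Expect essentially the same number of cells in lipofected and untreated wells, close to 100%, with perhaps ten percent scatter between wells. I am very confident of that rough equality, though less so of the absolute density, which depends on how widely your cells spread. At 70% confluence, a reasonable estimate is 500 to 900 cells per square millimetre, or about 20 to 35 in a field 200 µm on each side. Book for the same number of fields in every condition, with ten fields of that size giving you roughly 200 to 350 cells per well.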